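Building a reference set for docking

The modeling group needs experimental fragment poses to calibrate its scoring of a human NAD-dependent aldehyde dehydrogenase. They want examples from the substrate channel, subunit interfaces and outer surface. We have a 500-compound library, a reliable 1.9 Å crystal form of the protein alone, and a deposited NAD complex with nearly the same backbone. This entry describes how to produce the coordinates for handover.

Collect the poses from crystals grown with saturating NAD. An empty cofactor site can leave nearby loops mobile despite good diffraction. PanDDA flags their variation as events, and fragments mistakenly built there would corrupt the docking calibration.

1. Compare missing residues, density and B-factors around the cofactor in both structures, because global alignment hides local disorder. Stay with NAD if it orders the region or you are unsure.
2. Mix in 5 mM NAD before crystallization, without substrate or inhibitor, so the requested sites stay open. Free NAD in the drop should exceed 19 times its Kd, giving over 95% occupancy.
3. Examine a mock soak, and include NAD in soaks if it leaches out, since its loss may release the loops.
4. Pilot roughly 40 solvent-only crystals alongside some fragments, as this approach has not been widely tested. Recurring loop events call for completing the ground-state model and, failing that, changing the protein state.
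5. Screen and export only inspected poses. Label those resting mainly on event maps, so the modelers know which are less certain.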